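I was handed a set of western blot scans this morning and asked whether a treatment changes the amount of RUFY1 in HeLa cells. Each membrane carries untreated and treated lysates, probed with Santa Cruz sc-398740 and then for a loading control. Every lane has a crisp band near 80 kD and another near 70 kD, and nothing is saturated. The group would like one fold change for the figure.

Most people would draw one box around both bands, since RUFY1 has a long isoform near 80 kD and a short one near 70 kD. With this antibody, I shouldn't. In HeLa lysates, its lower band survives RUFY1 knockdown, so it is non-specific even though its size fits.

Including it would add a background that hides part of any change. If it stays constant and supplies half the control signal, a real doubling reads as 1.5-fold. More replicates would only make that wrong answer more precise.

Here is my plan.

1. I will box the 80 kD band alone in every lane and choose a nearby background patch. Neither box may touch the 70 kD band. If the two bands merge, I need a longer gel run.
2. With the image showing bright bands on a dark field, I will calculate S = area × (band mean − background mean).
3. I will measure the loading control the same way and take S₈₀ / S_loading.
4. I will divide each ratio by the mean untreated ratio on its own membrane.
5. I will ask for a lane with all RUFY1 isoforms knocked down, run beside control lysate, and measure it with the same boxes. The value should drop sharply. A large remainder would suggest poor depletion or unrelated signal inside my box.
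6. I will label the axis "long-isoform RUFY1". A total would require an antibody validated for both isoforms.

That knockdown lane matters because the evidence for this cross-reaction is narrow, and our lot might behave differently. The protein responsible is unidentified, and a little real short isoform could sit beneath it, so I will make no claim about the short form.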